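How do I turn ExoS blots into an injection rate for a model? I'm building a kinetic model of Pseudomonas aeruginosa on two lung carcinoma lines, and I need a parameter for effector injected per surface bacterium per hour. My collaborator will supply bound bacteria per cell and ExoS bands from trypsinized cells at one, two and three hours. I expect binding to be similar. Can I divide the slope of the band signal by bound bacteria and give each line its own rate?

That would give you accumulation of protected, cell-associated ExoS per bound bacterium. Calling it surface injection takes another measurement, because equal binding can conceal very unequal uptake. In the related rat mammary lines MTC and MTLn3, binding is about the same, while internalization and the protected band both differ several-fold. That finding involves bacteria expressing plasmid-borne ExoS without their native effectors, so treat it as something to look for in your lung lines.

Ask your collaborator to count internal and external bacteria separately. Two-color staining is one practical option:

1. Infect chamber slides of both lines. A starting point is 10^7 CFU/ml for 3 hours, and you should cover your earlier time points too. I'd copy the blot's medium, dose and timing to be careful, though that hasn't been shown to matter.
2. Tag the external bacteria with anti-lipopolysaccharide antibody.
3. Fix, permeabilize and tag all bacteria in a second color. Anything with that color alone is internal.
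4. Include wells without permeabilization, where each labeled bacterium should have both tags.
5. Count around 150 cells per condition, using several separate infections. Redo this for any other strain, since ExoS alters uptake.

Now compare the lines' ratio of internal bacteria per cell with their band ratio. If the darker band keeps coming with more internal bacteria, even small numbers, your data don't identify an injection rate. Those bacteria might supply the extra ExoS, or higher Rho/ROCK activity might boost uptake and injection independently. Neither account is established, and both fit that pattern. Don't divide by uptake as a correction, because you could erase a real injection difference. Even matching counts fall short of proof, since internal bacteria might secrete more in one line.

Fit relative surface injection rates only if internal bacteria are essentially absent from both lines throughout, and binding and viability match. Otherwise, model protected ExoS and uptake as separate observations and leave the delivery route unspecified.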